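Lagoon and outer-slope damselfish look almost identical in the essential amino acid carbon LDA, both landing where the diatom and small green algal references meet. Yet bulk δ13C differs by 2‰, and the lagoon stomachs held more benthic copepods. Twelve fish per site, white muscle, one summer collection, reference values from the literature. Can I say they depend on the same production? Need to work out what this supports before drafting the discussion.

Not quite. You can say that both groups have essential amino acid fingerprints consistent with microalgal origins, but benthic and planktonic microalgae can look alike, so separate food webs could give this result. Landing between references could mean a mixture, poor separation or an unsampled source.

First check that your LDA includes isoleucine. Without it, diatoms and prasinophytes (small green algae) can overlap, hiding a real difference between sites. This may vary among reference sets, so cross-validate that pair on your exact panel. If they merge, recover isoleucine for fish and references, recentre and refit, or treat them as one source.

Then compare measured essential amino acid δ13C between sites, without mean-centring, which removes baseline differences.

- If all are shifted by roughly 2‰, similar producers with different carbon baselines are likeliest. Higher lagoon values would fit benthic feeding and the stomach contents, though lagoon phytoplankton could also differ.
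- If they match, check lipid content (muscle C:N above about 3.5), then trophic position and fish size.

I would also compare centred values by PERMANOVA and individually, since the LDA only shows directions that separate the references, and check that the fish fall within the reference scatter. Avoid diatom versus green algal percentages, given possible interlaboratory offsets. Local plankton and benthic microalgae or copepods would be the most useful additional samples.

If the overlap remains, you could write: "Fingerprints at both sites were consistent with predominantly microalgal sources in the months preceding summer sampling. However, bulk δ13C and stomach contents suggest that the fish may access different production pools, possibly with a greater benthic contribution in the lagoon."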